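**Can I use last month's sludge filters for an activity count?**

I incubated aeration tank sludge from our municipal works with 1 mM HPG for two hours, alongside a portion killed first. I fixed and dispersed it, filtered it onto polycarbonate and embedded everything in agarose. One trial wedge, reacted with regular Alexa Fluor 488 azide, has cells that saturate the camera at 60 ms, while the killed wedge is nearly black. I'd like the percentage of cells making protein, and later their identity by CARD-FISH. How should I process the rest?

**Best answer**

Process the remaining embedded filters just as you did the trial wedge, and shorten the exposure until the cells stop saturating. That is the only adjustment you need.

There are samples for which I would answer differently. Barely active cells given nanomolar HPG, such as those from the deep ocean, sit close to the detection limit. Embedding before the click reaction roughly doubles their background, and regular azide can miss about half of them. In that case you click bare filters with picolyl azide, embed afterwards and move the cells onto gelatine-coated slides. Your cells saturate at 60 ms against a dark control, so you have ample contrast. Transferring them would add work and risk losing some.

1. Cut wedges from each replicate and from the killed control, and handle them together.
2. Prepare fresh copper click mixture with the azide concentration you used before. Incubate each wedge in 300 µl for 30 minutes at room temperature, protected from light.
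3. Wash three times in about 20 ml of ultrapure water, then dry for 10 minutes at 37 °C.
4. For the wedges you want to identify, permeabilise and hybridise as usual, choosing a tyramide colour distinct from the green label. Try one first to confirm that the cells and their HPG signal survive.
5. Counterstain with DAPI and mount the membrane itself.
6. Choose one unsaturated exposure for all samples and controls, and photograph at least 800 DAPI-stained cells per replicate. Avoid clumps in which you cannot separate individuals.
7. Set a threshold that leaves fewer than 2% of killed cells positive, and accept green objects only where they coincide with DAPI.

Your active percentage is 100 × cells with both signals / all DAPI-stained cells. Calculate it separately for each replicate so that you can report the spread.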